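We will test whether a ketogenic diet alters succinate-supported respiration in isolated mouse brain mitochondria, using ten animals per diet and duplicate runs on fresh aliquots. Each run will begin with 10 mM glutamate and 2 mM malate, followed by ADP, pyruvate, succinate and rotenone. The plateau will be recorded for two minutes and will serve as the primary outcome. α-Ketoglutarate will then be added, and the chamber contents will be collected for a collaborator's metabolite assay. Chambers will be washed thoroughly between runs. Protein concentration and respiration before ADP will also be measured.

Succinate rates from mouse brain mitochondria are depressed when a run starts with α-ketoglutarate/malate in place of glutamate/malate. The loss is about 40% or more even under rotenone, and it can obscure a difference between groups. Our runs start with glutamate/malate, and α-ketoglutarate enters only once the primary outcome has been recorded. It cannot affect a reading already taken, so the usual analysis applies.

1. We will calibrate the oxygen sensors each day and correct all traces for instrumental background.
2. With diet labels concealed, we will mark the two-minute plateau after rotenone, ending the window before the next addition. A run will be excluded only for a technical fault, such as a bubble, oxygen depletion or failure to reach a stable rate.
3. We will average oxygen consumption across that window and divide it by the mitochondrial protein in the chamber.
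4. We will average the duplicates to obtain one value for each mouse. The animal is the experimental unit, giving ten values per diet if none is lost.
5. We will plot the individual values and compare the diets with a two-sided Welch's t test at the 5% level. We will report the mean difference and its 95% confidence interval, both in absolute units and relative to the control mean.
6. As secondary outcomes, we will report the complex I-linked rate and the respiratory control ratio on glutamate/malate. The rates before and after ADP will accompany that ratio, since both can fall while their quotient stays steady.
7. If the primary comparison is not significant, we will use the confidence interval to state how large a dietary effect remains compatible with the data.

No extra substrate controls or adjustments are needed. We will run the protocol as written and interpret the plateau as complex II-linked respiration.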